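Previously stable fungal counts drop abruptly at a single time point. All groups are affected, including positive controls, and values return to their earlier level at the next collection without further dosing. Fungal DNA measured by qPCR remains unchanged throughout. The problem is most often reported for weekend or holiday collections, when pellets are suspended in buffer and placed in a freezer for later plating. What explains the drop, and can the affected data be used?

The likeliest explanation is freeze-thaw killing. Freezing in plain buffer kills some of the fungi, lowering CFU, while qPCR still detects DNA from dead cells. The drop in positive controls and recovery without redosing both indicate that carriage itself was stable.

The affected counts should not be used quantitatively. Survival varies too much for a reliable correction factor, and although growth still demonstrates carriage, a negative plate does not demonstrate clearance. The qPCR results remain usable as a separate measure.

1. Confirm the cause by checking handling records and splitting several fresh homogenates, plating half immediately and half after the usual weekend freeze. If freezing makes no difference, or unfrozen samples also dropped, check that day's plate batch, dilutions and incubator.

2. Treat CFU values from every sample frozen this way as missing, including those that look normal, and report the exclusion. A mixed model can accommodate the gap.

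3. Plate future samples on the collection day, choosing a dosing date that keeps sampling off weekends and holidays.

4. When delay is unavoidable, hold samples at 4°C for a day or two, after checking recovery against fresh plating. For longer storage, validate freezing at −80°C in 15 to 20% glycerol, and handle all time points alike.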